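This entry covers choosing a virally delivered calcium indicator and dose for imaging mouse dentate granule cells over weeks.

Sensitive, slow indicators can cause generalized seizures at full dose. With 200 nL of AAV9 at 10^13 vg/mL or more, driving GCaMP6s or jGCaMP8s from the CaMKII promoter, expect dozens of seizures or more per mouse, and some deaths. Without an optical implant, GCaMP6s seizures cluster 6–8 weeks after injection and then mostly subside, so early and final checks can both look normal. With an implanted fiber, they can appear at weeks 2–4.

The trigger is a high dose of the particular indicator, rather than the virus alone, and expression in granule cells is sufficient. GCaMP6s makes these cells more excitable, which probably drives the seizures. The molecular mechanism is unknown. Calcium buffering is one possibility, and interference with L-type calcium channels by the indicator's calmodulin is another.

Use GCaMP6f, or dilute AAV9-CaMKII-GCaMP6s 1:50, to nominally 2 × 10^11 vg/mL, and inject 200 nL. Either choice nearly eliminates seizures over twelve weeks in adult mice without optical implants. Do not rely on a promoter for safety: synapsin-driven GCaMP6s rarely causes seizures in AAV5, but causes them repeatedly when targeted to granule cells with Cre-dependent AAV1.

Take the same precautions when using an implant, and confirm that your signals are usable. In your first implanted animals, record video, EEG and EMG for 24–48 hours weekly from week 2 through at least week 10. One way to detect seizures is to compute 19–23 Hz EEG power in 5-second windows stepped by 2 seconds, flag excursions above 2–3 standard deviations, and confirm them by eye.

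Inspect population fluorescence too, where seizures appear as a slow build-up, rapid rise, long plateau and decline, although brief sessions can miss them. Analyze affected animals separately, and in learning experiments include untrained controls at the same time after injection.

Full-dose Cre-dependent GCaMP6s remains reasonable for dentate mossy cells and interneurons, where it does not cause seizures in mice without optical implants. Expression in the sensory thalamus or amygdala can also be seizure-free. For CA1, CA3, other indicators or retrograde delivery, use the lowest dose giving usable signals, and check EEG before abandoning a working protocol.

For granule cells, default to GCaMP6f, and use fiftyfold-diluted GCaMP6s when you need the slow indicator.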